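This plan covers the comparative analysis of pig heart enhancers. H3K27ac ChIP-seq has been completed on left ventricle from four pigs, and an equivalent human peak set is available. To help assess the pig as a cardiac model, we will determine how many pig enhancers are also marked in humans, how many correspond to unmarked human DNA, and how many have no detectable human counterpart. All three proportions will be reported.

A peak will be classed as non-alignable only when two independently built alignments both fail to place it. Relying on liftOver would overstate this class, possibly around twofold, because regions omitted from its chains stay missing at any threshold. That factor is poorly established and may not hold for pig, so we will measure it directly.

After matching assemblies, we will map all N peaks with liftOver at minMatch 0.1 and separately with Ensembl's mammalian EPO alignment, requiring at least one base opposite a human base. With A and B successes respectively, and C shared, the non-alignable fraction will be 1 − (A + B − C)/N. We will publish all these counts, since similar totals can conceal different sets of peaks.

Peaks placed by either source will be scored as conserved if they overlap a human peak, and otherwise as alignable but unmarked. To guard against false placements, we will compare coordinates where both sources succeed, review neighboring gene order for a sample of rescued peaks, and rerun the comparisons requiring more aligned bases.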